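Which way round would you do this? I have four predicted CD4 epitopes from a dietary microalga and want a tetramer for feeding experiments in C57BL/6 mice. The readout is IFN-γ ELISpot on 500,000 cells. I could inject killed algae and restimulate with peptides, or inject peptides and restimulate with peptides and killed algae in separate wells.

Best answer: Consider how many different things the mouse is being asked to respond to. The more targets an immunogen carries, the fewer cells each is likely to get, until a true response disappears into assay noise. This is probably why priming with whole bacteria can miss epitopes that make good tetramers. An alga also carries thousands of proteins, so I suspect your first option could falsely eliminate all four. Only a side-by-side run would establish that for algae.

I'd choose the second, which boosts the scarce cells first and then tests whether presenting cells can extract their epitope from the organism. Give separate groups 100 µg of one peptide with 25 µg LPS in incomplete Freund's adjuvant, and harvest on day 12. Titrate the algae, subtract unstimulated counts, and accept a peptide only when both algal and peptide wells beat those from adjuvant-only mice.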